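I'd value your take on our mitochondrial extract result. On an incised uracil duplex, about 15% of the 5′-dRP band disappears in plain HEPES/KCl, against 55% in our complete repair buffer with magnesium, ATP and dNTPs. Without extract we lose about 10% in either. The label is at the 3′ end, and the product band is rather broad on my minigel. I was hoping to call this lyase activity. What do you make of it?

I wouldn't call it lyase yet. A dRP lyase needs no magnesium, ATP or dNTPs for its chemistry, and without them you have only five percentage points above background, which may be noise. The extra loss in complete buffer more likely reflects another route, such as strand displacement by Pol γ followed by flap cleavage, or direct nuclease removal of the 5′ end. FEN1, DNA2, MGME1 and EXOG are candidates. Your broad band would fit products shortened by a nucleotide or two, which a minigel won't separate from the true lyase product. Repair and ligation could also move label into the full-length strand.

I'd first rerun the reactions on a 15–20% sequencing gel, after stabilising with fresh NaBH₄ at about 100 mM on ice. Run a Pol β or mild alkali product alongside as the marker. A lyase gives exactly that band, whereas nucleases generally give shorter ones. Quantify the whole lane, including full-length material, rather than disappearance alone.

In the same experiment, compare EDTA, magnesium alone, magnesium with dNTPs, and complete buffer at about 5, 15 and 45 minutes, each with a no-extract control. Shorter products with magnesium alone indicate nuclease, and stimulation by dNTPs points to synthesis-coupled removal. Correctly sized product that accumulates in EDTA, increases with extract and exceeds a heated-extract control supports a lyase. Spiking Pol β into one extract reaction will show whether something is masking the activity.

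If that looks promising, try borohydride trapping and SDS-PAGE to look for the covalent intermediate, then depletion to identify the protein. Pol γ has weak lyase activity, so a small real contribution is plausible. Before calling it mitochondrial, use protease-treated intact mitochondria and blot for nuclear contamination. For now, you can fairly describe the result as cofactor-stimulated processing of the 5′-dRP end.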